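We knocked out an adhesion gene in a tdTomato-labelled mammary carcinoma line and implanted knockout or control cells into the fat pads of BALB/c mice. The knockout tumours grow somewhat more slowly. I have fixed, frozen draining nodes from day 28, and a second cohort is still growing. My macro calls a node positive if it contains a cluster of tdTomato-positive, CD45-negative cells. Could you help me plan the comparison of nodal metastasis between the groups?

Red signal reaches a draining node in at least three ways. Tumour cells migrate there, sinus macrophages swallow tumour material, and follicular dendritic cells (FDCs) retain tdTomato protein, apparently as immune complexes. FDCs collect it whether or not the tumour has spread. Because they are CD45-negative and form contiguous networks, your macro will accept them, making clean nodes look positive and pulling the ratio between groups towards one.

1. Collect the second cohort at matched primary tumour sizes, recording weight and days since implantation. Analyse the day 28 nodes separately, since slower growth could pass for reduced spread.
2. Fix and cryosection each node at three or more separated levels, or throughout if small deposits matter.
3. Stain for CD21/35 to show FDCs and IgD to outline follicles, and image these with DAPI and native tdTomato. Stain adjacent sections for CD169 and LYVE-1 to locate sinus macrophages and lymphatics.
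4. Exclude all reticular red signal that follows CD21/35-bright networks. This is the most important change to your macro. Exclude puncta inside macrophages too.
5. Blinded to genotype, count only intact, nucleated cells with red-filled cytoplasm that lack these markers. Check candidates near follicles with confocal z-stacks. Avoid using podoplanin to remove stroma, since metastatic cells can switch it on.
6. Call each mouse positive or negative against a cutoff chosen beforehand. Calculate percentage burden as 100 × summed confirmed tumour area / summed node area.
7. Measure FDC-associated red area separately to see what it would have added, and revisit any positive node with signal only in follicles.

The evidence for this comes from one mammary model, and the best section spacing is unknown. To see transferred protein in your own system, examine nodes draining a poorly metastatic tdTomato line. Tumour-free mice cannot show it, because they have no source of reporter.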